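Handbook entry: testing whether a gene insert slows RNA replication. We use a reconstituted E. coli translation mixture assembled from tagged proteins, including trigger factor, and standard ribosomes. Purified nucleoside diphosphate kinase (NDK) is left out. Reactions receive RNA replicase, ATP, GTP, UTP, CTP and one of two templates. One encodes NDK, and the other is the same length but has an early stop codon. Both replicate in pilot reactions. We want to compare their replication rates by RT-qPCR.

1. Check the source of CTP. When CTP must be made from CDP by newly translated NDK, host NDK carried in with trigger factor, other proteins and ribosomes can hide dependence on the gene. That calls for omitting trigger factor and cleaning the rest. These reactions receive CTP directly, so neither template needs NDK to obtain it.

2. Use the mixture as it stands. Extra affinity columns and ribosome washes are unnecessary here and could lower translation yield.

3. Split one master mix between the templates, adding equal molar amounts of RNA. This gives both the same enzymes and nucleotides.

4. Include reactions without template and without replicase. The first reveals stray amplification, and the second shows the signal from input RNA.

5. Sample replicate reactions at several early times, and quantify each RNA against its own standard curve. Early sampling avoids the plateau, where rate differences disappear.

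6. Compare the slopes of log RNA amount against time during exponential growth. Replication of the stop-codon template is expected and needs no troubleshooting.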